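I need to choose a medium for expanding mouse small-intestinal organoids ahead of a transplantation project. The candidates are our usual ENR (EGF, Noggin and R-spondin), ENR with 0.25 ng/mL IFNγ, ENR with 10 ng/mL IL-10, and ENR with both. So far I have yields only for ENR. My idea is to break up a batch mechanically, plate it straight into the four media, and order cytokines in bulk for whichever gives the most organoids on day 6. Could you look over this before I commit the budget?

Start all four groups in plain ENR and introduce the cytokines the next day. Plating straight into them could change your ranking. IFNγ at your concentration lowers establishment in newly broken fragments, an effect that disappears after 90 minutes of recovery. IL-10 is biased the other way, improving establishment only when given immediately, and it does not rescue the early IFNγ loss. You might therefore buy IL-10 alone and reject a useful combination. The ENR control cannot remove effects that depend on injury and cytokine acting together.

1. Distribute a single suspension at about 100 fragments per 30 µL Matrigel dome, and log the time of disruption.
2. After gelling, feed each well 500 µL of cytokine-free ENR.
3. At 24 hours, take baseline counts and apply the four media, with vehicle in the control.
4. Renew them after two days, and restore plain ENR after four. Five days of IFNγ can deplete the Lgr5-positive stem cells you need for expansion. Treat four as a provisional limit.
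5. Score number and area on day 6, but hold off on ordering, since that count mostly reflects establishment and survival.
6. Passage every group at one ratio on day 7, again into plain ENR. Count three days later and divide each result by the vehicle count.

Rank the media on that final ratio. The combination can preserve stem cells and increase counts after passage, while your IL-10-only group will show whether IFNγ contributes anything.

Because the recovery timing has support from just one laboratory, include immediately dosed IFNγ and vehicle wells in a small first run. Work out establishment as viable organoids divided by fragments seeded. A deficit restricted to immediate dosing measures the injury effect in your line. If it persists with delayed dosing, rest the fragments longer or reduce IFNγ. Place the order once the ranking holds in independent cultures.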